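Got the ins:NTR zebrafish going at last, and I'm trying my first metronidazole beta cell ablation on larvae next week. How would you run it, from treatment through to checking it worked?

I'd treat at 3 days post fertilisation with 10 mM metronidazole for 24 hours, which usually removes most beta cells in original NTR lines.

1. Sort larvae for similar islet fluorescence beforehand, and allow about 20 per group in six-well plates with 5 ml per well.

2. Make the drug fresh at 17 mg per 10 ml of E3 with 0.2% DMSO. Shake until it fully dissolves, which takes a while.

3. Include transgenic larvae in vehicle and non-transgenic siblings in drug, to separate ablation from toxicity.

4. Incubate at 28.5°C under foil, because metronidazole is light sensitive.

5. Rinse three times and image immediately, since beta cells begin returning within a day or two. Mount larvae right side toward the objective for the best view of the islet.

6. Fix about ten per group in 4% PFA, stain for insulin and nuclei, and count by confocal. Expect roughly 25 to 35 beta cells in controls and only a few after treatment. Count intact cells, because fluorescent debris lingers.

If many survive, extend to 48 hours with fresh drug at 24. If larvae develop oedema or look sick, drop to 5 to 7.5 mM, or try ronidazole at about 2 mM. Check which enzyme your line carries before starting, as NTR 2.0 needs only about 0.1 to 1 mM metronidazole.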